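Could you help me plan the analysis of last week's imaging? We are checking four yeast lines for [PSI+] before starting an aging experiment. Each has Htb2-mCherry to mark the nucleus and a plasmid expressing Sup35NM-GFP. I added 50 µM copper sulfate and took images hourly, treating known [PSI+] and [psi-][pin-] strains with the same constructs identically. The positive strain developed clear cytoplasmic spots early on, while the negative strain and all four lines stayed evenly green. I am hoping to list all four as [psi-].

Your reading is sound, and the images you have are suitable for scoring. The first thing I checked was which protein carries which tag. When mCherry is fused to Sup35NM, [PSI+] strains commonly pass for negatives, probably because the fusion is cut into soluble pieces that still shine. Your mCherry is on a histone and plays no part in reporting the prion. Your Sup35NM carries GFP, and it picked out the aggregates in your known positive, so I would follow the standard plan.

First, choose the earliest hour at which the positive strain has unmistakable spots, and use that hour for all six strains. Later images give overexpressed Sup35NM more opportunity to form aggregates that were not there originally.

Second, count in the green channel. The red nuclei can help you identify individual cells, but leave out any cell with no green signal. For each strain, report the number of cells with spots divided by the number of green cells.

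Third, log rings and rods apart from ordinary spots if you come across any. They point to fresh aggregation in [psi-][PIN+] cells and would inflate your estimate of existing [PSI+].

Fourth, set each line's value against both controls. Any line that sits with the negative strain, well short of the positive, can go on your list as [psi-]. I expect that to include all four, given what you describe.

Finally, make the customary independent confirmation before committing to a long experiment. Run lysates of uninduced cultures, including both controls, on a semi-denaturing agarose gel and probe for Sup35. If the calls are right, only the positive control will contain SDS-resistant polymers.

You can keep both the nuclear marker and the reporter as they are, and start the aging experiment once that gel agrees.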